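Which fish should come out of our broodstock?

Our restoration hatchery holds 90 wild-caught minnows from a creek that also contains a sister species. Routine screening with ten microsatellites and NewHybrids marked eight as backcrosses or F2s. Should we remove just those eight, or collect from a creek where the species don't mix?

Start by simulating pure fish from reference populations of both species and screening them with your exact settings. Multiply the proportion called hybrid by 90. Unless eight is convincingly higher, you haven't shown that the species mix at all. Coincidentally shared alleles can lead NewHybrids to flag around 10% of purebreds on ten loci, although that figure is tentative. Also check that the same fish stand out in Structure (K = 2) and when you change which samples are included. Hold the eight separately as unconfirmed, preferably until genome-wide SNPs decide.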